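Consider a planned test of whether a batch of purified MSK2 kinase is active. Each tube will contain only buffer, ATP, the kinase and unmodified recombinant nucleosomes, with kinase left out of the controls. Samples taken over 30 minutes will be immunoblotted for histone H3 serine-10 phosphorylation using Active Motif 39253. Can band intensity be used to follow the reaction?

A band arises when a tail gains phosphate and the antibody binds it. Lysine-9 dimethylation prevents this antibody from binding, which hides the 30-minute EGF response in starved IMR90 fibroblasts. Labs' results in cells differ, so check cell lysates with a validated H3K9me2S10ph antibody alongside.

Here, the nucleosomes start unmodified and no methyltransferase is present. No tail can therefore carry lysine-9 dimethylation, and the band tracks the product. Use the conventional antibody, divide unsaturated signals by total H3, and read an increase over the no-kinase control as MSK2 activity.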